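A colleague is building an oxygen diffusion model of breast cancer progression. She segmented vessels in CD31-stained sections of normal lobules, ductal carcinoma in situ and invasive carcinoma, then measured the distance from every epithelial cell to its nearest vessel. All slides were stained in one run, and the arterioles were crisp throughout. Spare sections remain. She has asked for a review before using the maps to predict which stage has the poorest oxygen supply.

Treating CD31 profiles as the complete blood supply is customary, but it assumes equal detection at every stage. Most normal lobular capillaries can be CD36-positive with no visible CD31, while carcinoma vessels generally show the reverse. Vessels around in situ lesions span both patterns. Her maps could thus omit up to roughly two-thirds of the oxygen sources in normal lobules, lengthening distances and predicting hypoxia where none exists. Crisp arterioles do not establish capillary coverage, and von Willebrand factor tends to miss the same capillaries.

I recommend rebuilding the maps before running the model.

1. Label the spare sections from all stages for both CD31 and CD36 in separate channels. Include vimentin to help reject CD31-positive plasma cells. Optimize CD31 on lobular capillaries, and derive thresholds from controls without primary antibody.
2. Choose fields anatomically, outlining intralobular, interlobular and tumor stroma separately. CD31 hotspots can bypass the capillary beds she needs.
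3. Mask adipocytes by shape, since they also carry CD36.
4. On pilot slides, confirm that CD36-only structures have laminin sheaths, single-file red cells and connections to CD31-positive vessels. A false vessel would become a false oxygen source.
5. Map every vessel bearing either marker as one object, including its CD36-positive pericytes.
6. Report total vessels per area and the CD36-only, CD31-only and double-positive shares. With m as the CD36-only share, the CD31 tumor-to-normal density ratio is inflated by (1 − m in tumor) / (1 − m in normal).
7. Recompute distances from the new maps. The density factor cannot correct them, because vessel positions matter.

Laboratories disagree about this staining pattern, and the size of the loss is uncertain. She should check it by running the model on both CD31 and combined maps across plausible thresholds, and seeing whether the ranking of stages changes.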